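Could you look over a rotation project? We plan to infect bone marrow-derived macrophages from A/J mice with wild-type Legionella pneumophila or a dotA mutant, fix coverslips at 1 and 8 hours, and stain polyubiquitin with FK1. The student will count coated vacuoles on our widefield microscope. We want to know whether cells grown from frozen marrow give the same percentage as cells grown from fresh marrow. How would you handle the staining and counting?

Ordinary staining of intact cells suits this project. A count can mislead when bright cytosol conceals the coat, as one lab has described in U937 and Drosophila Kc167 cells, although labs disagree about U937. You are using mouse marrow macrophages, where the cytosol is dim and most wild-type vacuoles stand out both early and late. Vacuoles holding dotA bacteria do not stain.

Fix in 3.7% formaldehyde for 15 minutes, permeabilize with 0.1% Triton X-100, and apply FK1 followed by the secondary antibody. Leave FK1 off one coverslip to show nonspecific background. Photograph all samples with the same settings, below saturation.

Have the student confirm that the two infections look as they should in each batch of cells, with roughly 55–80% of wild-type vacuoles coated and almost none for dotA. Isolating vacuoles would add work and might lose fragile ones, so you can leave it out.

Go ahead and count at least 100 vacuoles per replicate in intact cells, then compare the percentages for fresh and frozen marrow.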